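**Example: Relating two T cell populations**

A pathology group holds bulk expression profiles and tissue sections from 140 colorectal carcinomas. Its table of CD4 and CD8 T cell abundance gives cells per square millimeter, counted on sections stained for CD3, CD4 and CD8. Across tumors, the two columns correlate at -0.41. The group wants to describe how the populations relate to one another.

A correlation of -0.3 or below warrants suspicion when both abundances come from linear-scale least squares on bulk expression. There, a few extreme tumor genes can push shared signal between similar references, and one repeatedly removes each tumor's top signature gene throughout the data and refits.

These abundances, however, were counted on slides. No expression fit divided the signal, so there is nothing to prune. Inspect the scatterplot, apply routine staining quality checks, and report the inverse association with a confidence interval, keeping the two populations separate.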